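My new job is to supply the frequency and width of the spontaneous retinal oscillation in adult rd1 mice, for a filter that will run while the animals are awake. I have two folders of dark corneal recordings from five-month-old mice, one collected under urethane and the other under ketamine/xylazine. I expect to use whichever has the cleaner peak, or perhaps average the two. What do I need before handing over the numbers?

I should expect the folders to disagree. The adult rd1 corneal rhythm runs at about 7-8 Hz, 1 Hz wide, with urethane, and roughly 10-15 Hz, 5 Hz wide, with ketamine/xylazine. I can't tell from these which is nearer the awake state, and a sharper peak is no evidence of that. Averaging could give a frequency belonging to neither.

I'll keep the folders separate and request awake dark recordings from five-month-old rd1 mice. I'll average their five-second spectra, fit the peak above the background, and hand over that centre and width.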